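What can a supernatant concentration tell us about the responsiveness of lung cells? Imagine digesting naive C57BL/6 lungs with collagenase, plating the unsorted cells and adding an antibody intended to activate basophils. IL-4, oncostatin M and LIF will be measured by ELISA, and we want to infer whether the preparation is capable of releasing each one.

Write the concentration at time t after antibody a as C(a,t) = B(t) + R(a,t), where B is background and R is the net induced amount.

Assume that a matched isotype reproduces the background. Then R(a,t) = C(a,t) − C(isotype,t).

R depends on the antibody as well as the cells, so a zero for one antibody cannot establish that the cells are unresponsive. In these digests, Ba13 at 1 µg/mL gives R near zero for all three cytokines, while MAR-1 at 1 µg/mL gives positive values. This difference is empirical, and its cause is unknown.

R also depends on time. With MAR-1, it is positive for all three at 3 hours. At 24 hours, B is larger and only IL-4 and oncostatin M still exceed it.

Finally, results vary from lab to lab, so estimate R locally during setup. Split a digest among both antibodies at 1 µg/mL, Ba13 at a higher dose, and their isotypes.

The default measure of responsiveness is therefore C(MAR-1, 3 h) − C(isotype, 3 h), with both added at 1 µg/mL.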